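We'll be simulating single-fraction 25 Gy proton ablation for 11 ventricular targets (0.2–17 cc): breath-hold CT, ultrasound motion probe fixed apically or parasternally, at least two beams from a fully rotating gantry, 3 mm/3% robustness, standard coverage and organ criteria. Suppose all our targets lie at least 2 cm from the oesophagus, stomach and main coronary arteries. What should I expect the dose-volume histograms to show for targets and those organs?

My first thought is that the probe, besides tracking motion, takes away beam entry space, since I wouldn't send protons through it or its holder. To spoil a plan, though, it would have to exclude nearly every good approach. It occupies one patch of chest wall, while a fully rotating gantry leaves many directions from which to choose two or three. A parasternal probe may displace a preferred anterior beam, but that should mainly redistribute the entrance dose.

I also wonder what the accessories do. Gel adds material, probe pressure indents the chest, and metal components can streak the CT. These matter if a beam crosses the affected region, so I would avoid it with a margin and correct any artefacts.

Then I compare the uncertainties with the clearance. At roughly 10 cm depth, 3% is about 3 mm of range. Adding 3 mm of setup error and roughly a centimetre of dose falloff still keeps the high-dose region short of an organ 2 cm away, within this static simulation.

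I would expect steep target histograms meeting standard coverage at 25 Gy for all eleven targets with either probe position, with somewhat wider uncertainty bands and poorer conformity for the smallest. The oesophagus, stomach and main coronary curves should sit well to the left and within limits, with most of their volumes near zero. A coronary segment in an entrance path may show a tail of several gray or more, which beam selection can reduce. Differences between probe positions should be small.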